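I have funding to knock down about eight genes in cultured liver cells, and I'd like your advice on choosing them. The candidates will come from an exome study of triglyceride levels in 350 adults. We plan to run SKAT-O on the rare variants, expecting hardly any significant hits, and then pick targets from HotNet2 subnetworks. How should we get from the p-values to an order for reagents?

Your targets will depend heavily on which genes receive heat. In underpowered simulated exomes with 10–50 mostly clustered causal genes, heating the leading 50 or 100 leaves most reported genes noncausal. Restricting heat to FDR < 0.05 misses genes or prevents the run, and local FDR inflection cutoffs behave inconsistently.

Start with genes at FDR < 0.5, or your best 20 if that list is shorter. Use −log p as their heat and give the others none. Even with an ideal edge threshold, simulated precision is only about half at 200 subjects and about 90% at 800, so budget for several false leads.

Because your exomes are real, test the list length before ordering. Run the top 20, 50 and 100 with the same edge threshold rule. Then rerun several times, preserving the first 20 while handing the other scores to random genes with similar numbers of interactions. If the true runners-up appear clearly more often than these decoys, use the longer list. Otherwise, choose your eight from the subnetworks that the short list produces.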